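You might hastily conclude that DAAM1 can't promote actin assembly at the cell membrane. You use a drug to tether it there, and little happens. But the protein has barely moved, probably because existing actin filaments hold it. Briefly dissolve them, let them regrow, and its activity shows. A stranded protein can pass for a powerless one.

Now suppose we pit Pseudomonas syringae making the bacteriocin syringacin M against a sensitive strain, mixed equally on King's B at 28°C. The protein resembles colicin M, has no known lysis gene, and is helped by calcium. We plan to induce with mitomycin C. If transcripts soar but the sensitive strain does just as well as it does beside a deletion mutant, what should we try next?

Notice that we'd have measured manufacture, while killing requires arrival. Extra output achieves little if it's held back. DAAM1 seems to be held by filaments, and our bacteriocin is probably held by the producer's own envelope. Switching to UV-B gives no suppression either, and you might then write off a working bacteriocin.

So here too we disrupt and allow recovery, though the analogy can't tell us how. What works for this protein is drying, which frees it, probably from dying cells. Grow each mixture on filter discs for 16 hours over soft agar containing 1 mM calcium chloride. Give the discs four hours at 33% humidity, move them unrinsed to fresh plates, and count at hour 48. Unlike the actin treatment, this kills about 99% of producers, and it harms the sensitive strain too. Keep undried controls, but judge suppression by comparing dried producer mixtures with dried mutant mixtures.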